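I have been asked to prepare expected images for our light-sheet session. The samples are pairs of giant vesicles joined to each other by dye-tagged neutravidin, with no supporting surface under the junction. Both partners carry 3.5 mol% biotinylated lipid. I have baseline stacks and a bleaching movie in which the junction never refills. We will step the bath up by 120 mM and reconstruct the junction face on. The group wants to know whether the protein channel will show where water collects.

My first thought is a featureless disc, since the protein seems frozen. But that movie shows bonds with no blister pulling on them. Trapped water will stretch them, and the resulting push toward close contact far exceeds the thermal one. Both ends sit in lipids, so having a second vesicle in place of a support leaves them able to yield.

Will blisters open? The pressure jump must exceed roughly c√(k·kBT), for bond density c, stiffness k and thermal energy kBT. With this linker, 25 mM would do almost nothing, but our step should suffice.

So I will draw black holes without bright borders. Crowding hinders solute and water movement through the gap, which keeps the holes small and near the perimeter. I will enlarge the disc by roughly their area, then multiply its brightness by initial area over remaining adhered area. That factor may be close to one.

I need stacks from the first seconds, before any budding. A lipid dye will let me match holes to bulges, and steady summed protein signal, corrected for background and bleaching, would support intact displacement.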